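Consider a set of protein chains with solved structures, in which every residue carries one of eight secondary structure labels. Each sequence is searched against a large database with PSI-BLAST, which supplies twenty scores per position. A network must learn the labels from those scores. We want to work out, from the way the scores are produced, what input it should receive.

Each score is approximately a scaled log(q/p), where q is an amino acid's estimated frequency in an alignment column and p is its background frequency.

Picture q as a mixture: q = (1 − w) × near + w × far, where w is the weight of distant relatives. Every round searches with the preceding profile, so w tends to grow. Because distant relatives can differ in local structure, the customary third-round profile probably describes the query's own helices and strands less sharply.

It follows that we should preserve P1, built from the first round's hits, and supply the broader P2 separately. Run `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round` with `-out_ascii_pssm`, and at residue i concatenate:

x(i) = [P1(i), P2(i), one-hot(i)].

Leave the 40 log-odds values raw, since a sigmoid maps both 5 and 9 to almost 1.

The choice of rounds may be worth a point or two of accuracy, and the scaling less. This argument is no proof, and findings vary between labs, so test the stack against round 3 on validation chains.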